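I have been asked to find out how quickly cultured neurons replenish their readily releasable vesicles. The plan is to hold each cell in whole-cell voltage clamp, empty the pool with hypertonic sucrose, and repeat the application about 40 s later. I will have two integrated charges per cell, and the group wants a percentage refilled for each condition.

Dividing the charges assumes that my recording stays unchanged, but sucrose itself can raise access resistance. That would cut the driving force, shrink the second response and mimic slow refilling. A doubling is plausible, though evidence for that size is thin, so I need my own readings.

About 100 ms before each pulse, I will apply a 5 mV hyperpolarizing step and divide 5 mV by the peak capacitive current. I will report both resistances and present the charge ratio as relative recovery, comparing conditions once I have confirmed similar resistance changes and response sizes.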